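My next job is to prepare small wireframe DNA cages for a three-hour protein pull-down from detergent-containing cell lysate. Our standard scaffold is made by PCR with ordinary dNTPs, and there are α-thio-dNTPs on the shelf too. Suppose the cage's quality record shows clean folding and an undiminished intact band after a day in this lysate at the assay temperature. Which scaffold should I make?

I would modify the scaffold if nucleases destroyed the cages too soon, as they can in serum. I would then start at 20% substitution, since 35% or more can impair folding and survival while PCR still works.

Here, though, the unmodified cage lasts a day in the very lysate I will use, and I need only three hours. Extra protection has nothing to fix. I will make the standard scaffold with ordinary dNTPs, fold it with the usual tenfold staple excess, check the folded band, and run the pull-down.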